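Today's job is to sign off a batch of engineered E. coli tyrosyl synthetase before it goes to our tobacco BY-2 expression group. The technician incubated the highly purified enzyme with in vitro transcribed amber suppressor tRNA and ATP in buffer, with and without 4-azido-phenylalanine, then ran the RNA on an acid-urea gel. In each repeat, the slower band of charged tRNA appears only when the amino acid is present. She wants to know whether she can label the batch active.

She should label it active on the strength of the comparison she has already made. I would hesitate if these were reporter readings from BY-2 lysate. There, the azide and this tRNA can support amber suppression without engineered enzyme, apparently because the plant's own synthetases do the charging. Even a dead batch could then look dependent on the amino acid, and I would need an increase over a reaction missing only the synthetase.

Her tubes, however, held purified enzyme, transcribed tRNA and ATP in buffer. They contained no extract to supply a competing synthetase. The shifted band shows charging, and its absence without the analogue ties that charging to the amino acid she added. The ordinary interpretation holds, and I have no reason to delay release for another experiment.

For each lane, I'll divide the charged band's intensity by the sum of the charged and uncharged bands. I'll enter those fractions on the batch sheet, write that the enzyme charges suppressor tRNA with 4-azido-phenylalanine in buffer, and sign it.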